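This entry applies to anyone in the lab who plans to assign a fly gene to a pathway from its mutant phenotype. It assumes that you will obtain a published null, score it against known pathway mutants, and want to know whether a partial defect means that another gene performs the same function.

1. Look for evidence that the allele is null in your tissue and stage. If it is verified there, proceed to other candidates. Negative staining is insufficient: drpr^CR1 stains blank but retains short Draper isoforms, and drpr^Δ5 stains blank but gives matching bands in adult heads.

2. Otherwise, blot the material you will score beside wild type and any confirmed protein null. The null lane identifies nonspecific bands. Do not substitute total mRNA, which can stay high when a protein is lost.

3. Treat any band as a lead. It may be cross-reaction, and even a real isoform need not soften the defect. Δ5 itself has strong phenotypes.

4. Cross the allele to a deficiency covering the gene, and score the progeny with homozygotes and wild type. This halves the allele's dose, so a worse defect suggests residual activity. An unchanged defect does not exclude it.

5. If the defect worsens, first try deleting the coding region or an exon shared by every isoform. Verify protein loss, and score that null before starting on a partner.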